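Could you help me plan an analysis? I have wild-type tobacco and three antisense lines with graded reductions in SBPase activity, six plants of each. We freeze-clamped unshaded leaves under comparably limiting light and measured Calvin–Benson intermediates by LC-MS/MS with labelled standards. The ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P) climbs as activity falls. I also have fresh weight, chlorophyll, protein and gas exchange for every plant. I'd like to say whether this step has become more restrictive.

An SBP peak counts everything that looks like SBP to the instrument, whether or not it is cycling. That matters in cassava and maize, where much of the signal stays unlabelled in ¹³CO₂. Your plants are tobacco, which has not shown this problem, so go ahead with the total amounts.

1. Do your routine quality checks. Confirm that peaks fall within the calibrated range, blanks are clean and internal standard recovery is consistent among lines.
2. Calculate SBP:S7P for each plant from molar amounts. Compare log ratios between each line and wild type, treating plants as replicates and allowing for the three comparisons. Give fold changes with confidence intervals.
3. Plot the ratio against measured SBPase activity, and plot the two metabolites separately. This shows whether substrate accumulates, product falls, or both. A graded response across independent lines is more persuasive than one extreme line.
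4. Examine the rest of the cycle. Your harvest lighting already makes the profiles comparable. Look especially at ribulose 1,5-bisphosphate, since a decline would fit slower regeneration of the CO₂ acceptor.
5. Express the profiles per fresh weight, chlorophyll and protein, because antisense plants may differ in leaf composition. Add carbon shares by multiplying each amount by its carbon number and dividing by the sum of those products. Emphasise changes that agree across these bases. SBP:S7P itself will lead to the same comparison on all of them.
6. Relate assimilation to enzyme activity. The metabolite ratio suggests a shifted balance between enzymes, but this relationship is what tests control of flux. Plot ln(assimilation) against ln(SBPase activity). The slope near wild-type activity estimates the flux control coefficient under your measurement conditions, provided other enzymes have changed little.

If the ratio rises and assimilation falls as SBPase declines, you can report that the step has become more restrictive in your antisense lines.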